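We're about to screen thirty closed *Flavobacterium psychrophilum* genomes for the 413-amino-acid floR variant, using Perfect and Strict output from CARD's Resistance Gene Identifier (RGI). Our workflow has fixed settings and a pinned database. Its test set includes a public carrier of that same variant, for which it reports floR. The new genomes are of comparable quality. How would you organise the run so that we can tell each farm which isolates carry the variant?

Your test carrier is the detail that matters. It holds the exact variant you want, and your present settings and database report it.

Trouble arises when a workflow discards Loose hits without nudging close matches to Strict. The online RGI of 2023–2024 places this full-length, 99%-identical protein in Loose because its bitscore is about 1% shy of the floR cutoff. Had your workflow missed the carrier, I would have suggested trying Loose hits, assessed by identity and coverage, with ResFinder for a second opinion.

Your workflow already passes that check. You do not need to work out whether nudging or the pinned database is responsible, because the same configuration will process comparable assemblies. There is no reason to add a rescreen for this target.

Keep the configuration fixed, leave the carrier in the batch as a positive control, and record the software and database versions. Then run all thirty genomes as planned and tell each farm whether the variant was detected, straight from the Perfect and Strict output.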